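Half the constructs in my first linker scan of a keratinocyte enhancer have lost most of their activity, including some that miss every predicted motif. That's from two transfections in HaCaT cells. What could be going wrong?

Possibly nothing. Compact enhancers can be sensitive across half their length, and motif predictions miss many real sites. But if both transfections used the same minipreps, I'd suspect DNA quality first, since HaCaT cells transfect poorly and prep differences matter.

Plot activity by position and look at the raw readings. Dead constructs in adjacent blocks, with a normal cotransfected control, suggest real elements. Scattered losses that track prep batch or low control readings suggest bad DNA. If wild type is only a few times above promoter-only, noise can look like a knockout, so improve delivery first.

Then make fresh, endotoxin-free preps of wild type, four dead mutants and two active ones, all together, since an unusually good wild type prep makes everything else look weak. Sequence the whole plasmids to catch backbone damage. Test them in triplicate on three days, with a Renilla or similar control and matched confluence and calcium, because both shift HaCaT differentiation.

If the losses hold, replace those windows with an unrelated sequence of identical length. Recovery means the linker or its junctions introduced a repressor site, or that the original swap altered spacing. If both replacements kill activity, you've probably found a real element, and 3 to 4 bp substitutions will narrow it down. Before calling it a required activator site, also delete it with its surrounding sequence, by truncation if it's near an end. If activity survives, the site may be countering a neighboring repressor, or the substitutions may cause a local disruption that disables the rest.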